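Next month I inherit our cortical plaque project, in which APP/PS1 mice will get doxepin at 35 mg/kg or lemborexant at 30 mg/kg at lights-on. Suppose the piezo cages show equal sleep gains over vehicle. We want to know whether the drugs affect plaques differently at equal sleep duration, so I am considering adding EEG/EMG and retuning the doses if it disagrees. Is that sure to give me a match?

No. EEG/EMG can expose a mismatch, but changing doses is only the first thing to try. There may be no tolerable doxepin dose that adds as much sleep as our lemborexant dose.

I still need the recordings. With this regimen in amyloid-model mice, piezo can overstate sleep more under doxepin, especially after lights-off. Trusting it could make me dismiss duration when duration is the explanation.

I'll implant a subset, wait 5 days, and record both signals through 3 days each of vehicle, doxepin and lemborexant. The order will be balanced, with washouts starting at 3 days and extended if clearance needs it. From 10-second epochs of wake, NREM and REM, I'll get hourly and phase totals, then each mouse's piezo-minus-EEG bias by treatment and phase.

I'll accept a match only when the confidence interval excludes between-drug EEG differences that are substantial beside the gain. A clear gap means retuning and recording again, while a wide interval means more mice. If I still can't confirm a match, I'll say so and leave duration open.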